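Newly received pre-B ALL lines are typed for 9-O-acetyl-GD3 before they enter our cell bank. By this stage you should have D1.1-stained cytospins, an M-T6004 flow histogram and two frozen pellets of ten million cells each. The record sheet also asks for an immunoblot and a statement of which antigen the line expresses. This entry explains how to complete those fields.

Both antibodies bind glycoproteins as well as the ganglioside, so stained cells alone cannot identify the antigen.

1. Lyse one pellet in 1% Triton X-100 at pH 7.4 and blot with each clone. Protein-linked 9-O-acetyl sialic acid remains detectable after SDS-PAGE and transfer.
2. Record every band, because multiple bands are normal. Watch for one near 100 kDa, attributed to sialylated nucleolin, and one near 75 kDa. These positions rest on narrow evidence and may differ in your line.
3. Blot immunoprecipitated nucleolin with each antibody, because matching size does not prove identity.
4. Incubate spare strips with buffer, inactive 9-O-acetylesterase or active enzyme, then apply an esterase-inactive hemagglutinin-esterase Fc probe. Loss of binding only with active enzyme demonstrates O-acetylation. Repeat with the antibodies, since their binding might not require it.
5. Extract lipids from the second pellet for mass spectrometry, which identifies the ganglioside independently. Avoid alkaline steps, which strip O-acetyl groups.
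6. Enter the ganglioside as present only if step 5 confirms it. Record staining separately, since proteins contribute an unknown amount.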